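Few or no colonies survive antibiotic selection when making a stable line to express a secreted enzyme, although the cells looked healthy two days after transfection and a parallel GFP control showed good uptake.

Most likely the selection is too harsh or doesn't match the plasmid. The GFP control shows that delivery works, but says nothing about your construct's resistance marker. I'd consider these causes in order:

1. The drug or dose is wrong. Check the mammalian marker on the map, then use the lowest dose that kills untransfected cells in 3 to 5 days for puromycin (usually 0.5 to 10 µg/mL) or 7 to 14 days for G418 (400 to 1,000 µg/mL).
2. Survivors are too few or too sparse. Linearise within the bacterial backbone, transfect a 10 cm dish, and split about 1:5 into selection at 48 hours. Add 25% filtered conditioned medium and allow three weeks.
3. The marker is poorly expressed. Sequence the whole plasmid, and select more gently if resistance sits behind an IRES.
4. Sustained enzyme expression is toxic, which may not show by day two. Use a weaker or inducible promoter.

To separate these, select your construct, its empty vector and untransfected cells side by side at full and half dose. If both plasmids fail, suspect the selection conditions or backbone. If only yours fails, suspect the insert or DNA prep. Save medium at 48 hours to confirm that the enzyme is made.

If colonies remain scarce, make a pool with piggyBac or lentivirus, ideally with inducible expression.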